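Dear colleague,

A band fades on a blot of the enzyme PTEN, and no new band replaces it. This can happen after treatment with S-nitrosocysteine, because a common antibody detects the oxidised product poorly, probably through masking of its binding site. Oxidation is consequently underestimated.

Embryologists have a related difficulty with TEX14, a protein used to count bridges between mouse germ cells. New bridges often haven't acquired it, and an earlier marker is needed to reveal them. Both tools are blind to part of what they supposedly measure, which brings me to your project.

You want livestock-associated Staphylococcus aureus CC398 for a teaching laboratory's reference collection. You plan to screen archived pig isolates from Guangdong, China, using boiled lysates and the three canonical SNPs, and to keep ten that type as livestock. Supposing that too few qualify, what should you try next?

Your selection rests on one identifying feature, so a poor yield could mean that the target is present in a form without it. The classic Western lineage is your visible band or mature bridge, while other animal lineages would land among the rejects. Screening more isolates could simply discard more of what you want.

Go back to those rejects. China has an animal-adapted clade of its own that types as "human", and you should provisionally expect it in pigs. No single substitute marker settles membership, so sequence them and build a core-genome tree with regional animal and patient genomes and international references. Keep those within the regional animal clade, checking for missing immune evasion genes and supporting markers such as tet(L) rather than tet(M). Label them "regional livestock".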